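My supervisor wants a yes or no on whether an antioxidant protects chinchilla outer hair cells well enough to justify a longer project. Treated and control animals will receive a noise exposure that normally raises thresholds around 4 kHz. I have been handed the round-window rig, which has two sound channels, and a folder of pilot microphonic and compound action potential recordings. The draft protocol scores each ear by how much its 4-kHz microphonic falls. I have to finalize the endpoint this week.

The verdict depends on whether my endpoint sees the injured cells. The plain microphonic comes mostly from the base, and a 35-dB threshold notch may lower it by only 7 dB or less. The portion removed by a local suppressor tone should fall by roughly 15 dB, leaving more room to see protection.

Simply adding a suppressor next to the 4-kHz probe would give me a poor baseline. Currents at the probe's peak largely cancel, so that residual starts about 18 dB below the full response. Ripples in the pilot spectra would not promise more. After exposure, both groups could sink into noise and look alike. Wider spacing samples currents that add, starting only about 8 dB down. The benefit is a bigger signal, with similar sensitivity to damage.

1. I will center the suppressor sweep on 4 kHz and keep the probe at suppressor frequency divided by 2.1. Leaving the probe at 4 kHz would test the 8.4-kHz place and could make an unprotected ear look spared.

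2. I will use separate speakers, with a 30 dB SPL probe and a 55 dB SPL suppressor. A much louder suppressor might conceal gain loss.

3. I will obtain each residual by subtracting the complex probe-frequency response with the suppressor from the response without it.

4. I will scale averages per condition by 2 × 10^(D/10), where D is the shortfall in decibels. That gives about 13 for this design and 125 for adjacent tones.

5. I will require duplicate baselines to agree within about 5 dB and stand 6 dB above noise, estimated from half their difference. Later values at the noise floor give only a minimum loss.

6. I will flag steep phase slopes for probes below 2 kHz as possibly neural.

7. I will compare the groups' decibel losses against suppressor frequency.

This approach has only modest support, so I will confirm that control losses line up with their threshold notches before judging the antioxidant.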